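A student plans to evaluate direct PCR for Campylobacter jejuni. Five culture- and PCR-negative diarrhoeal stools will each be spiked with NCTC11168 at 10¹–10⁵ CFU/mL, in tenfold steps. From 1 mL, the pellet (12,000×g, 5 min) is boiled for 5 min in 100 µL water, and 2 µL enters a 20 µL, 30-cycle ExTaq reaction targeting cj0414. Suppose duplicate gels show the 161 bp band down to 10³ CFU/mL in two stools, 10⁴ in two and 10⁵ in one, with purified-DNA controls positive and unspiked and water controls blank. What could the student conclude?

With complete recovery, 2 µL of the 100 µL lysate represents 2% of the original millilitre. Spikes of 10³, 10⁴ and 10⁵ CFU/mL therefore supply about 20, 200 and 2,000 cell equivalents. Thirty perfect doublings of 20 copies give roughly 4 ng of this product, near the limit of a gel. Failure below 10³ is thus expected even without interference.

Failure with 200 copies needs another explanation. Centrifugation concentrates stool solids along with bacteria, boiling leaves bile salts and complex polysaccharides largely intact, and the lysate makes up a tenth of the reaction. Reducing amplification from 2-fold to about 1.7-fold per cycle would cut yield roughly a hundredfold, so quite plausible inhibition could explain the whole spread. Purified-DNA controls cannot exclude this because they contain no stool.

Differences in pelleting or DNA release could also contribute. Borderline bands could shift an endpoint by one dilution, but recovery alone would have to differ by well over tenfold to explain the extremes, making it the less likely main cause.

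The student could conclude that detection is stool-dependent, ranging from 10³ to 10⁵ CFU/mL, with all five stools positive only at 10⁵. Inhibition is the likeliest cause, so 10³ cannot be quoted as the method's detection limit, and a negative result does not exclude infection. Adding a fixed, low amount of target DNA to each unspiked lysate, neat and diluted tenfold, would test this. Diagnostic use would need an internal amplification control and probably DNA clean-up.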